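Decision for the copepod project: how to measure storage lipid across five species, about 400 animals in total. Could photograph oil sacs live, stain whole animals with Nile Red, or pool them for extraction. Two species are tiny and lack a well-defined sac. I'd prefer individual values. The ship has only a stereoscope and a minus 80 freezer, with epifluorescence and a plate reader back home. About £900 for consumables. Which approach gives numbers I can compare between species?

I'd use pooled extraction followed by thin-layer chromatography (TLC), which separates storage wax esters and triacylglycerols from membrane lipids. Sac photographs would underestimate your two tiny species, and Nile Red brightness varies with penetration and lipid composition.

On the ship, photograph every animal live in chilled seawater at a calibrated magnification. That gives you body volumes for all five species and individual sac volumes for three. Match developmental stages, then rinse, blot and freeze at minus 80 in glass vials with PTFE-lined caps.

With 80 animals per species, start with four pools of 20 for the tiny ones and pools of three to five for the others. Large, lipid-rich animals can be run singly. Extract in 2:1 chloroform:methanol and run on silica HPTLC plates in 80:20:1 hexane:diethyl ether:acetic acid. Char with copper sulphate and phosphoric acid, then scan, including a blank and standard curves for both lipid classes on every plate. Report storage lipid per body volume. If you have a fume hood, £900 should cover it.

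A collaborator's Iatroscan would be a good alternative. The sulpho-phospho-vanillin plate assay is easier, but only suits you if approximate total lipid will do.

Before sailing, try similarly small local copepods to find the minimum pool size, since you may need extra animals.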